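Counting every green cell as fully transfected is a mistake when the green marker is on just one of several mixed plasmids. For unknown reasons, many such cells fail to express the whole set, and extra DNA doesn't rescue lipid-based delivery. In general, a strong signal cannot certify complete coverage.

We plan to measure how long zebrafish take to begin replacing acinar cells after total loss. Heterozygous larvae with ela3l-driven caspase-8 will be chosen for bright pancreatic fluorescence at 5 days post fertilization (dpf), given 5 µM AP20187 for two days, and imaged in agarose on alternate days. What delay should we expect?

The cases match in logic, though not necessarily in mechanism.

- The bright pancreas offers the same false reassurance as the green marker.
- Immature cells, probably not yet making caspase, correspond to cells lacking one product.
- Extra drug is as unpromising as extra DNA, since it cannot activate an absent protein.

Expect little delay. Some 6% of the tissue persists and soon divides, which could pass for rapid regeneration from nothing.

The remedy here is timing, because acinar tissue keeps proliferating rapidly until about 7 dpf, well after it becomes bright. Treat at 7–9 dpf, and confirm virtually complete loss by counting labelled nuclei two to four days after washout. Then expect a lag of about four days, with recovery accelerating at days 6–8, apparently from ela3l-negative progenitors.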